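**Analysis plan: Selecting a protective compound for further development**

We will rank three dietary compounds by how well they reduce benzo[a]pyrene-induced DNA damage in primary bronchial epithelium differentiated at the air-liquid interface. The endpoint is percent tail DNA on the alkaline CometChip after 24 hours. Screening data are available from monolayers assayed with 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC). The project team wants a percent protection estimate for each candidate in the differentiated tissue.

**Rationale.** Protection is calculated relative to the gap between benzo[a]pyrene and vehicle. The screening concentrations of HU and AraC elevate vehicle damage in differentiated cultures, which can shrink that gap and make the ranking unstable. We will therefore establish a lower inhibitor level before comparing candidates.

**Calibration.** Our provisional choice is 0.25 mM HU with 2.5 µM AraC. Since it derives from sparse evidence, each donor will be tested at 0, 0.125, 0.25, 0.5 and 1 mM basal HU, with a 100:1 molar ratio to AraC, throughout exposure. At every level, mucus-free inserts will receive apical vehicle (buffered saline, 0.5% DMSO) or about 0.57 µg/cm² benzo[a]pyrene. Multiplying concentration by volume and dividing by area gives this dose for 25 µL of 7.5 µg/mL on 0.33 cm².

**Measurement.** Cells will be scraped, digested (0.025% trypsin, 0.75 mg/mL collagenase, 10 minutes, 37°C), quenched with trypsin inhibitor, dispersed, diluted and immediately loaded into 40 µm microwells. Each insert will contribute one median tail DNA value.

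**Acceptance.** The selected pair must reveal benzo[a]pyrene damage without itself causing cytotoxicity. We will aim for vehicle values near 20% and reject pairs exceeding 30%. A series spanning 0.04–1.14 µg/cm², with and without inhibitors and with separate vehicles, will confirm the challenge dose. Apical lactate dehydrogenase and barrier resistance will identify toxic conditions, and CYP1A1 induction will establish metabolic competence.

**Estimation.** With the inhibitor level fixed within each donor, we will calculate:

Percent protection = 100 × [1 − (C − D)/(A − B)].

Here A is the mean of insert medians for benzo[a]pyrene, B for vehicle, C for candidate plus benzo[a]pyrene, and D for candidate alone. We will report uncertainty and withhold rankings unless A clearly exceeds B. Because reduced repair incision could also shorten tails, the leading candidate will require a direct adduct measurement.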